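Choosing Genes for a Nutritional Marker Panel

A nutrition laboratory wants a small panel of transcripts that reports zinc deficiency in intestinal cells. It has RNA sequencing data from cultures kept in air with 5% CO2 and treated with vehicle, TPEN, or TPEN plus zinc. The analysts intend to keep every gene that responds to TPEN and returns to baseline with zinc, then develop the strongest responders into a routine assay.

Every gene on this list owes its zinc label to one chelator used in the presence of oxygen. Under those conditions TPEN can remove even tightly buffered Cu(I), since oxidation to Cu(II) traps the metal on it. Zinc occupies TPEN and stops this removal as well. Copper-responsive genes can therefore pass both filters, and the finished panel could report copper shortage as zinc deficiency.

The labels should be checked before any assay is built.

1. Establish tolerated doses, then profile parallel cultures given vehicle, TPEN, PSP-2, or PSP-2 preloaded with equimolar Cu(I). PSP-2 penetrates cells and binds Cu(I) selectively.
2. Measure cellular metals by inductively coupled plasma mass spectrometry to confirm that PSP-2 depleted copper and spared zinc.
3. Set aside genes that respond to both chelators but not to copper-loaded PSP-2, because they cannot be assigned to zinc.
4. Discard genes that respond to loaded chelators, which suggests effects unrelated to metal removal.
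5. Validate genes responding only to TPEN by manipulating zinc transporters, because manganese or iron loss could also explain them.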